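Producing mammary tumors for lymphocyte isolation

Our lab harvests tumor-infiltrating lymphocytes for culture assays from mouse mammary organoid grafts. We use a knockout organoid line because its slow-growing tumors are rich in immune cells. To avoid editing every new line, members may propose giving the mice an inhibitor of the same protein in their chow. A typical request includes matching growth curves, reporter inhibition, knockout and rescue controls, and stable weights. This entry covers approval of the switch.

1. List everything the compound is known to inhibit. Medicated chow exposes immune cells and their precursors too, so activity against dividing cells could shrink the harvest even when every submitted control looks good.
2. Pilot the yield against plain chow, counting CD45+ cells and subsets per milligram near day five and at harvest. This matters most, because equally small tumors can hide opposite changes in infiltration. The early sample limits the influence of size.
3. If yield drops, count cells in blood, spleen and medicated knockout grafts. Depletion there suggests action beyond the target in the organoids.
4. Test the drug and knockout against their controls in normal and Rag2-deficient hosts. Calculate intervention-to-control ratios of mean volume and test the intervention-by-host interaction on log volumes. A benefit that fully persists in deficient hosts does not need the lymphocytes we hope to study.
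5. Approve the switch only when infiltration moves the same way and immune dependence agrees. Otherwise, keep editing or try another compound.
6. Repeat the pilot for each new model or inhibitor, because evidence for opposite effects is scant and differs among labs.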